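Dear student,

Can identical treatment make a comparison unfair? Take two astrocyte lines with different APOE genotypes, and rinse both into serum-free saline. Within minutes, one line's calcium peaks climb while the other's hardly move, probably because lipoproteins are lost. A real difference disappears.

Or dilute yeast in saline before counting survivors. Candida mutants unable to make trehalose start dying in the tube, apparently from osmotic shock, so the counts understate their survival. Both procedures look even-handed, yet living samples respond to them unequally.

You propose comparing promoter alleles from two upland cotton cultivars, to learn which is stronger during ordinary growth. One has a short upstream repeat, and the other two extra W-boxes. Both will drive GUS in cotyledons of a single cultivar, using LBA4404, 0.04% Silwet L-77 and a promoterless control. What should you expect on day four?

Your inoculation is the shared rinse, though here the unequal sensitivity lies in the constructs. W-boxes respond to wound and defence signalling, so I suspect that allele will read high. It could catch up with a stronger rival, or appear to beat an equal one. Subtracting the promoterless control cannot correct this, since it lacks those motifs. Nor can you abolish the disturbance as easily as by changing a buffer, because the infection delivers your DNA.

I would start with LBA4404 if you were struggling for signal, as it gives some ten times GV3101's activity and four times EHA105's. But that strain and Silwet both drive wound transcription up. Put both alleles into EHA105, degas the suspension briefly, and add 0.01% Tween 20. Use at least three seedlings each, and measure the wound marker GhWRKY40 against untreated plants to see how much response remains before you rank the alleles.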